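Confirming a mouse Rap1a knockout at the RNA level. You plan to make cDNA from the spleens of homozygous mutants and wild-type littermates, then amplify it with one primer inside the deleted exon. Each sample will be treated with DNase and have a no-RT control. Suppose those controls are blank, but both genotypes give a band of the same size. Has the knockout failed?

True Rap1a knockouts give this band. Mice carry two transcribed retrocopies, spliced Rap1a messages reinserted elsewhere in the genome, which keep both primer sites and survive the deletion. DNase leaves their RNA intact, and a no-RT control cannot detect it.

To identify the band, proceed as follows.

1. Amplify the 1186 bp product covering the coding sequence and much of the 3' untranslated region, checking that one primer falls within your deletion.
2. Digest it with NlaIV, which cuts the parental product into 213 and 973 bp fragments and leaves both copies whole.
3. Digest pure parental product in parallel to confirm complete cutting.
4. Run every digest beside undigested product.

Wild-type spleen should show both fragments and an uncut band. Parent-copy heteroduplexes can resist cutting, so settle any doubtful lane by cloning and sequencing.

If a mutant shows parental fragments, investigate contamination, misgenotyping or incomplete deletion. If it shows only uncut product and the controls cut properly, attribute the band to the copies and keep the line.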